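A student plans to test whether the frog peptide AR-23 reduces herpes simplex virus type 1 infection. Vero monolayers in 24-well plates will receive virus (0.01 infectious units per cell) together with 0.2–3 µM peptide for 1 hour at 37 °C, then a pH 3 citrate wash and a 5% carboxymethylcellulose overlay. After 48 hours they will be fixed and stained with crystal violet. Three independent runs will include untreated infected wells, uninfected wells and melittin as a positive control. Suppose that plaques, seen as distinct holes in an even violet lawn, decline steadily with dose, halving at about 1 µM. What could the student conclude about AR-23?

The main alternative to an antiviral effect is damage to the cells, since AR-23 is a membrane-active relative of melittin and dead cells cannot support plaques. To halve the count by that route, however, the peptide would have to destroy a large share of the monolayer, which should leave thin or ragged staining. Distinct holes in an even lawn after only an hour's exposure argue against this. Subtler, reversible effects on cell membranes remain possible, but these would be a mechanism of reduced infection.

Crowding also deserves a check. At roughly 200,000 cells per well, the inoculum is about 2,000 infectious units, enough for plaques to merge. The supposed plaques are distinct, though, and any undercounting in control wells would tend to understate inhibition. A pilot titration to about 50–100 plaques would make counting easier.

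The student could conclude that AR-23 reduces HSV-1 infection of Vero cells in a dose-dependent way when present during inoculation, with half-maximal inhibition near 1 µM under these conditions. The timing points to an effect on the virion, attachment or entry, without distinguishing among them. Separate virus and cell pretreatments would locate the effect, and a matched viability assay would quantify selectivity.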